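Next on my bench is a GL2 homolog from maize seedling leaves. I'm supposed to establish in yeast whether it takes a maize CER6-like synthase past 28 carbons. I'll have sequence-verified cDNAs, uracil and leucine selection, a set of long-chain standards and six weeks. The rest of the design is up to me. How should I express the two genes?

I'm looking for the far end of a product range, in cells whose living conditions I get to choose. An endpoint found that way may belong to my choices as much as to the enzymes. Out of habit I'd induce from GAL1 for 48 hours, but maize pairs treated so tend to double their output and stop at yeast's own 28:0. I'd write "quantity only" and possibly miss a whole elongation cycle.

The regime can settle whether 30:0 shows up, although no one knows why, so I'll copy the one that works for maize in full. That means GPD promoters, high-copy plasmids, a wild-type diploid, and selective glucose for 72 hours at 30°C. I'll verify trace detection with the standards, and look for a longer peak missing from empty vector and both single-gene cultures. Then I'll repeat in a second diploid, treating any ceiling as specific to the conditions I've tried.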